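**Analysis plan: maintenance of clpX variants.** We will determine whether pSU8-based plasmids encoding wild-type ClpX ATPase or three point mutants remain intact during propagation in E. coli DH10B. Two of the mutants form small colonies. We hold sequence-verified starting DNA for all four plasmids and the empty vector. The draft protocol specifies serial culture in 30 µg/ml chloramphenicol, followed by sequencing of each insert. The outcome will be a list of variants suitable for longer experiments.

A verdict based on insert sequence could label rearranged plasmids as stable. With a burdensome insert, routine chloramphenicol can select for host IS10 just upstream of cat, adding 1.3 kb to the backbone alone. DH10B can carry IS10 despite its listed genotype.

We will therefore transform and grow at about 10 µg/ml, increasing this only if untransformed cells grow. Because evidence on dose is limited, each variant will then be split between 10 and 40 µg/ml and diluted 1:1000 daily for six days.

Daily minipreps will be cut with enzymes that separate insert from backbone without cutting IS10. Starting DNA and passaged empty vector will serve as references. Each sample will be scored as unchanged, enlarged in the backbone, mixed or deleted. Enlargement will be attributed to IS10 only after PCR and sequencing across the cat promoter show the element between 9 bp repeats.

Variants will be reported separately, since one substitution can alter susceptibility. Later experiments will start from unaffected clones at the low dose, with minimal passage and continued screening.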